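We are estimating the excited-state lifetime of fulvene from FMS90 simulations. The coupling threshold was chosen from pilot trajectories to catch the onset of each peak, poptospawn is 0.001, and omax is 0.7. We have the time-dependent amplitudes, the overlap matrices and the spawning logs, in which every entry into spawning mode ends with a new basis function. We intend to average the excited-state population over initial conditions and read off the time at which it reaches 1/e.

Population can reach another electronic state only if basis functions exist there to receive it. Strong coupling triggers an attempt to create one, and FMS90 then imposes two overlap conditions. It requires |S(parent, child)| > omax at the spawning point and |S(child, existing)| < omax after back-propagation.

Suppose there are A attempts, of which R1 fail the first condition and R2 fail the second. The number accepted obeys

N ≤ A − R1 − R2.

Increasing omax tends to increase R1, while decreasing it tends to increase R2. Either extreme can therefore remove receiving functions and lengthen the apparent lifetime, which explains the customary, empirical choice of 0.4 to 0.6.

In these logs N = A, so R1 = R2 = 0. Neither condition removed a child, and the setting of 0.7 cannot have delayed decay through rejection.

The planned analysis can proceed. For each initial condition, compute P(t) = c†Sc from the excited-state amplitudes c and their overlap matrix S. Average these curves, find the 1/e crossing, and report it with its sampling uncertainty and the settings used.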